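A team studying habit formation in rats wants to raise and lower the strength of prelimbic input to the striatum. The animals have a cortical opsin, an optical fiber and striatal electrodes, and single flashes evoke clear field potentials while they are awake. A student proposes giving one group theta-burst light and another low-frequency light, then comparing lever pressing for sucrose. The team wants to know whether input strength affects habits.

Measure what each protocol does in these awake rats before using it to explain behavior.

**1. Why can't the groups simply be called strengthened and weakened?**

Those labels come from slices, and they hold in only some awake preparations. In the mouse orbitofrontal projection to dorsomedial striatum, expect almost no change from theta-burst or 5 Hz, but marked depression from minutes at 60 Hz. Evidence for this is narrow, and other labs' outcomes are mixed. The rat pathway could behave differently, so assume neither success nor failure.

**2. How should the team measure the effect?**

Assign rats to several protocols within the opsin's frequency limit. Include a time-matched group receiving only test pulses to capture drift. Set power beforehand for reliable responses, then deliver 15 ms test pulses at 0.2 Hz for 30 minutes before and after induction.

Take the peak-to-peak amplitude in the 100 ms after each flash. Keep electrodes where, at baseline, it significantly exceeds that in the 100 ms before the flash. In one-minute bins, calculate 100 × amplitude / mean baseline amplitude. Average electrodes within each rat, since they are not independent. Plasticity is the stimulated group's change minus the control group's change, reported with a confidence interval.

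**3. What should they check before interpreting the outcome?**

If nothing changes, they should verify that the light evokes spikes and that the response can be altered. In the mouse orbitofrontal pathway, five minutes at 60 Hz serves as a positive control for depression, and cocaine at 20 mg/kg intraperitoneally serves for acute enhancement. Both would need validating in rats. They should also track movement, which stimulation can affect.

A flat result does not exclude small or delayed effects, and a changed field potential may reflect either synapses or cortical excitability. Only protocols with a demonstrated effect should advance to the lever task.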